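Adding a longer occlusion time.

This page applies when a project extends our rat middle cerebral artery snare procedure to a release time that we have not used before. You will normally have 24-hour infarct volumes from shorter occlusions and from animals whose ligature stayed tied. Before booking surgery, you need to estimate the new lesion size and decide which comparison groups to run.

The usual first move is to treat permanent occlusion as the worst case. However, delayed reflow can add injury after volumes have apparently plateaued.

1. For spontaneously hypertensive males, budget for the permanent volume at two to four hours but 1.5 times that at six, because harm emerges later than benefit ends.
2. Release vehicle and treated rats at the same time, so that reflow damage is not blamed on treatment.
3. Pilot your chosen time beside permanent occlusion, confirming reflow visually, because results elsewhere are mixed and other times or strains may differ.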